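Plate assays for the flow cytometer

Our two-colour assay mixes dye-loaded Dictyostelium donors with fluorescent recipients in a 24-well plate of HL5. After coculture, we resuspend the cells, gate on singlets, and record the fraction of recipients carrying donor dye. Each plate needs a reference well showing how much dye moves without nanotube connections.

1. Keep 50 µM cytochalasin D in the reference well throughout coculture, because it suppresses tubes.
2. Never use latrunculin as the baseline. Tubes, possibly microtubule-supported, rise roughly 25-fold with 10 µM latrunculin B and also develop with 5 µM latrunculin A.
3. Image live sister wells, since cytometry cannot show tubes and the supporting evidence is sparse. Adding cytochalasin alongside latrunculin B should abolish the connections seen with latrunculin B alone.
4. Subtract the reference from DMSO-matched vehicle. Label the result "cytochalasin-sensitive", because the drug can also reduce feeding and crawling.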